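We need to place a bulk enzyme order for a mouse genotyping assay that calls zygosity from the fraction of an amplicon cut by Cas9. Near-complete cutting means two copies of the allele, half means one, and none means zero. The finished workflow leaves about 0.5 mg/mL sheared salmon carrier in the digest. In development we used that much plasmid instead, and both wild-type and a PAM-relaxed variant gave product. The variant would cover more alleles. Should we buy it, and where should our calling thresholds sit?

Hold the order until you have curves in the real carrier. Your calls depend on the extent of cutting, which sheared salmon DNA can reduce far more than the same amount of plasmid. Near your dose, wild-type can react quickly yet plateau at around a fifth cleaved, and a relaxed variant can remain undetectable. A mouse with two copies could then be scored as having none.

Using amplicon from a known two-copy animal, prepare one dilution series per carrier at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL. Match the enzymes by active concentration, add them last, and follow cleavage from seconds through two hours. Fit cut/(cut + uncut) = A(1 − exp(−kt)), with another exponential if needed. Judge each condition on its unconstrained amplitude together with its rate.

Buy the variant only if it approaches complete cutting at a salmon DNA level your workflow can deliver. If it gives nothing, reduce carrier before adding time. Because the size of the effect may vary with your materials, set thresholds from all three known genotypes, for each guide, under the final conditions.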